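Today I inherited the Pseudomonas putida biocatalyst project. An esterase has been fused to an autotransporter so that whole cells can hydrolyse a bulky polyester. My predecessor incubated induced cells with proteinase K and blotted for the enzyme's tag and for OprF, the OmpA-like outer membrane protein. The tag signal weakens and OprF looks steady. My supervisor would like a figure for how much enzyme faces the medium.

What else could weaken that band? If making the fusion damages the envelope, protease can reach esterase that never left the periplasm. Steady OprF does not reassure me. In E. coli, OmpA can look almost untouched while nearly half of a soluble periplasmic protein disappears. That knowledge rests on few constructs, so I need to measure the leak in our organism.

I will split one induced culture into mock and digested portions, stop with PMSF, and probe both for the tag, OprF and SurA. A digest of lysed cells will check that this SurA is protease-sensitive. Empty-vector cells cannot supply the baseline, since they lack the suspected source of damage.

Dividing treated by mock gives me F for the esterase and S for SurA. If they agree within replicate scatter, I will write "exposure not demonstrated". If F is clearly smaller, I can offer 1 − F/S as a rough, unvalidated estimate that assumes equal internal losses. I will also want antibody staining of unpermeabilized cells to agree. For today, the answer is "undetermined".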